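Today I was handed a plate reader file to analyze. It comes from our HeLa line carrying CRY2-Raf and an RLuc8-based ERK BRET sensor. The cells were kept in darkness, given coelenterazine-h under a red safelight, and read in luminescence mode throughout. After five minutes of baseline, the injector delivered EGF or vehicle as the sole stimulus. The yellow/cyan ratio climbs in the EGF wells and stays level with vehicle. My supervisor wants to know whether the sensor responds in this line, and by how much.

A rising ratio can mislead when CRY2 is activated with light near 440 nm, which temporarily dims RLuc8/coelenterazine-h emission. Here the stimulus was injected EGF and no blue light was applied, so that cause is absent and the usual analysis holds.

I will subtract background from each channel, divide yellow by cyan, and normalize each well to its own baseline. Then I will report the difference between EGF and vehicle, with its spread across replicates. I can read the rise as the sensor responding to EGF.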